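When an iron-repressed gene switches on, a bacteriologist will reasonably suppose that iron is scarce. But in efflux-deficient *Vibrio cholerae* growing in rich medium, the gene *hutA* rises because an envelope stress pathway also controls it. Other iron-repressed genes reveal the mistake by staying unchanged.

Yeast reporters can mislead too. Mating pheromone can increase fluorescent protein per cell by an unexplained general effect, which mimics promoter induction until unrelated promoters are seen to brighten as well. Each manipulation influences the gauge itself, and it takes several gauges to notice.

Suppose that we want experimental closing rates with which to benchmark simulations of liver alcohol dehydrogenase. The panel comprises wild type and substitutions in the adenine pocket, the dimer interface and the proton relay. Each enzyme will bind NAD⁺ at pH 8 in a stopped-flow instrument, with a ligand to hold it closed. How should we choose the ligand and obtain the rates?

The ligand is our gauge, and the relay substitution, like pump loss or pheromone, has separate access to it. A ligand such as pyrazole must release a proton once bound. Whereas the cellular readouts were boosted, this one is liable to be slowed, and a correct simulation could be rejected for closing too quickly.

A relay mutation can leave this first-order release limiting even at saturating ligand. Therefore screen three different chemistries: pyrazole, which deprotonates and forms an adduct; trifluoroethanol, which only deprotonates; and caprate, which arrives ionised. Vary both ligand and NAD⁺, recording tryptophan emission at 320–340 nm. Because closure happens first, each enzyme must have one set of closure constants for all ligands. Give the modellers globally fitted constants from the fastest trap, labelled as model-dependent.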